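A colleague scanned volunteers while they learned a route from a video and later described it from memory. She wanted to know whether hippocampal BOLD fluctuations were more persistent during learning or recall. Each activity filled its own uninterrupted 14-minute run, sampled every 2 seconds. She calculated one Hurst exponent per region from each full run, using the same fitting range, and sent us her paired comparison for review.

A hasty review would wrongly blame her exponents on the way memory phases are extracted. That concern applies when phases last around ten seconds and must be cut out and joined. Joining generally lifts the exponent above that of the intact task run, towards that of similarly segmented rest, so comparisons then need equally processed data.

Here, each activity filled a continuous run of 420 volumes. Nothing was joined, and her ordinary analysis is appropriate.

To reproduce it, apply detrended fluctuation analysis to each regional series. Subtract the mean, take the cumulative sum, and remove a quadratic trend within windows of size s. Calculate the root-mean-square residual F(s). The exponent H is the slope of log F against log s, over a range that is straight for both activities. Then compare learning with recall within participants, region by region.

We asked only for the usual check of head motion, since speaking moves the head. She has no need for a segmented resting reference and can proceed with her paired comparison.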